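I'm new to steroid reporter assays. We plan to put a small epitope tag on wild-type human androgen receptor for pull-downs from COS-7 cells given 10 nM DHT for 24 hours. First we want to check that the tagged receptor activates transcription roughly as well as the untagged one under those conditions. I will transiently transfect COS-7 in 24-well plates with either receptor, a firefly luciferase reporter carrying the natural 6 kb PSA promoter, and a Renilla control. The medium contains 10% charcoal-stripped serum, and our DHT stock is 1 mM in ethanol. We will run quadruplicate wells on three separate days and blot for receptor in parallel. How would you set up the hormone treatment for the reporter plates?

Your pull-downs will use 10 nM DHT for 24 hours, and you want to know whether the tagged receptor works under those conditions. That dose should be close to saturating, so it could conceal a modest loss of hormone sensitivity. This would matter if you were claiming that the receptors are equivalent in general, but your narrower question does not need a dose-response curve.

Androgens in serum could raise the baseline, although charcoal stripping removes most of them and vehicle wells will show the remaining activity. Cells can also metabolise DHT, but starting well above the receptor's binding constant makes that unlikely to matter over one day. I would not replenish it.

The PSA promoter is most at home in prostate cells, so it may respond less strongly in COS-7, a monkey kidney line. However, the 6 kb version includes the upstream androgen-responsive enhancer, and you are supplying the receptor. I would expect usable induction, with both constructs facing the same limitation.

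The practical difficulty is that 1 mM to 10 nM is a 100,000-fold dilution, too large to pipette directly. Add 10 µl of stock to 990 µl of ethanol to make 10 µM. On the day, add 10 µl of that to 10 ml of warm stripped-serum medium, giving 10 nM DHT and 0.1% ethanol. Make the vehicle medium with 10 µl of plain ethanol per 10 ml.

I would keep the cells in stripped serum from plating and, about 24 hours after transfection, replace the medium with 0.5 ml of DHT or vehicle medium per well. Give each receptor four wells of each on the same plate, and lyse 24 hours later. Compare firefly-to-Renilla ratios and fold induction alongside your blot, treating the three days as your replicates. On the first run, check that the untagged receptor gives clear induction, and that DHT does not markedly shift the raw Renilla counts, which would distort the ratios. I am confident that this single-dose design suits your purpose, though the size of the induction is harder to predict.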